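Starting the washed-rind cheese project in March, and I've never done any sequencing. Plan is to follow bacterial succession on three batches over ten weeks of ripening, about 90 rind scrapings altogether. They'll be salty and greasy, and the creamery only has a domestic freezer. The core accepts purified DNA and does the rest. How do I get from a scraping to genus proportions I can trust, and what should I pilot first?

I'd use a bead-beating kit such as DNeasy PowerFood, then order V3-V4 16S at about 30,000 reads per sample.

Scrape a fixed area with sterile blades, sampling three wheels per batch at ten timepoints. Freeze immediately. The domestic freezer will do for a few weeks, provided it doesn't auto-defrost.

Homogenise 100 to 200 mg in PBS, spin at 10,000 g for five minutes, and discard fat and salty supernatant. Extract in randomised order, with a blank each round.

Pilot young and mature rinds in duplicate through to sequencing, with a whole-cell mock community. Compare two beating times, since rind Corynebacterium and Brevibacterium resist lysis, and keep the shortest that recovers them well.

Ask the core for Qubit requirements and a DADA2 genus table using SILVA. Keep spare scrapings and sample the brine too.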